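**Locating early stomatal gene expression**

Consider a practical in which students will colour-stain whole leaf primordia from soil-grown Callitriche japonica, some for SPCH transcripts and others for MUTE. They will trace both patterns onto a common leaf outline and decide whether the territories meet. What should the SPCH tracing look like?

Expect colour only at the very base. Tyramide fluorescence with clearing and confocal microscopy also shows apical SPCH cells within MUTE territory, so the tracing could understate both extent and overlap.

Before accepting it, hybridize equally sized primordia together with one DIG probe, using the fluorescence protocol. Then allocate them to ordinary colour development, lengthened development or the full fluorescence procedure, each with a sense control. Agreement supports the ordinary stain. Lengthened development may suffice if it recovers the additional cells without background. When fluorescence alone shows them, trace the fluorescent pattern.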